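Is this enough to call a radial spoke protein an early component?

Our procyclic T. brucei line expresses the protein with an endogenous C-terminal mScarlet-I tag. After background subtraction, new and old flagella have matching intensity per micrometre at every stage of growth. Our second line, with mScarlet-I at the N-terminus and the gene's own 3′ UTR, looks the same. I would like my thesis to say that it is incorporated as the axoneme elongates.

You can say that your data support this. I would hesitate if you had only the C-terminal line, since swapping the 3′ UTR or obstructing that end of a protein might let a normally late component load early without mislocalising it. Your second line leaves both the UTR and the C-terminus intact and gives the same answer, so that artefact cannot account for it. Show the new-to-old ratios against new flagellum length in a separate panel for each construct, and write up incorporation during elongation as planned.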